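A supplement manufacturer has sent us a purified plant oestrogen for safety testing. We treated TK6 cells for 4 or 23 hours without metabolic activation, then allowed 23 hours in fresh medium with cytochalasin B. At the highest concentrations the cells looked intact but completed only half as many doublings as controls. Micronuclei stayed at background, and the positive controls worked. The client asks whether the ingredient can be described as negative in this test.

Consider how a flat result arises. Either the ingredient leaves chromosomes alone, or the cells had too little opportunity to reveal its effect. Micronuclei form at mitosis, and a compound that stalls the cycle reduces the number of mitoses occurring in its presence. The stall itself registers as cytotoxicity, so halved growth cannot distinguish these possibilities. Nor can recovery, which supplies divisions only after the compound has gone.

It follows that exposure itself must lengthen. Oestradiol can be missed after one day of treatment and detected after two, so give this ingredient 48 hours before describing it as negative.

1. Seed at 100,000 cells/mL and dose the next day.
2. Run 4-, 23- and 48-hour treatments together, each with its own controls. The shortest catches compounds that act best in a brief, concentrated pulse.
3. Wash, then add 4.5 µg/mL cytochalasin B for 23 hours, harvesting at hours 27, 46 and 71. Stay below one million cells/mL and record dilutions.
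4. Count parallel cultures lacking cytochalasin B. Doublings equal log2(final count/initial count), corrected for dilution. Relative population doubling equals 100 × treated doublings/control doublings.
5. Place each treatment's highest concentration near 50% on that scale. Find this separately for 48 hours, where it could be over tenfold lower.
6. Score binucleate cells, ideally in three independent experiments. A significant, concentration-related rise beyond historical control limits at acceptable toxicity is positive, even at 48 hours alone. State the duration. A negative without metabolic activation requires three valid, negative arms.
7. If nothing rises, measure p21 or cell cycle distribution at the end of exposure. Strong arrest casts doubt on the timing without proving genotoxicity.

This reasoning is plausible but unproven, and carrying it from oestradiol to a plant compound is a precaution. Explain that in any regulatory submission, because 48 hours exceeds the standard 1.5–2 cell cycles.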